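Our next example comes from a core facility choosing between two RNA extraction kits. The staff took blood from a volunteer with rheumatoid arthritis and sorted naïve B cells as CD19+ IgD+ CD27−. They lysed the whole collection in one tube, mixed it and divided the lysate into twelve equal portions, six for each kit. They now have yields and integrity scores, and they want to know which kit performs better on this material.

Such RNA comes from whatever passed the gate, including any memory cells. When you compare patients with controls, unequal memory content can masquerade as altered naïve biology. Reports of its extent conflict, so there you would check receptor mutations in your own fractions before considering tighter gates.

But notice that these portions share one lysate. Both kits received the same mixture, so cell composition cannot explain a difference. Go ahead and compare mean yield and integrity, with confidence intervals. You need neither receptor sequencing nor extra gates.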